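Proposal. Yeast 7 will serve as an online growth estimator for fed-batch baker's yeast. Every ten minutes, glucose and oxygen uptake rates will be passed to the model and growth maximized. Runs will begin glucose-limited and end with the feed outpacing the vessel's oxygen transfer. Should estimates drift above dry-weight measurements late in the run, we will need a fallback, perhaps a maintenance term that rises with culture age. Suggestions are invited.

Review. Time is not the only thing that changes over these runs, because the limiting resource changes too. Optimized models can reveal hidden defects at such a switch, since a fictitious route that previously offered little now lets them evade the new limit. A flexible correction can match the resulting error while assigning it the wrong cause.

Late in your runs the glucose-to-oxygen uptake ratio will rise, and at high ratios Yeast 7 overestimates growth through a loop involving unsupported mitochondrial aspartate transport. An age-dependent term would record this as a cost of aging. It might fit the calibration runs, then fail in a vessel that becomes oxygen-limited earlier.

I would close that reaction, r_1117, from the outset, with bounds of (0, 0) in every phase, because the two uptake constraints are not sufficient. The fallback should then be to plot growth-rate error against the uptake ratio. If the excess is confined to high ratios, take the worst interval, fix growth at its optimum and minimize total absolute flux. Loops that persist are probably supporting growth. Compare each of their reactions with its protein's documented function, block unsupported ones singly, and replay the entire run after each change. Consider a maintenance term only for the error left afterward.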